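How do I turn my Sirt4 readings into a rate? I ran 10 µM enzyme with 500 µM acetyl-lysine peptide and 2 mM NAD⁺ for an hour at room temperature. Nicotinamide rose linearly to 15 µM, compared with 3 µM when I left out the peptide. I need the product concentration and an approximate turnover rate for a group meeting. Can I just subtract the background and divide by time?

Yes, subtract the blank and count one deacetylated peptide for each remaining nicotinamide. You have 15 − 3 = 12 µM product, formed at 0.2 µM per minute. With 10 µM enzyme, that is 0.02 min⁻¹. About 488 µM substrate remains, so depletion is negligible.

This conversion does go wrong when Sirt4 is given a hydroxymethylglutaryl (HMG) peptide. That is a real substrate, but it also prompts the enzyme to hydrolyze NAD⁺ without removing the acyl group, and a peptide-free blank never sees the extra turnover. In that setting, you would measure product by HPLC or LC-MS and scale your readings by the ratio of product to nicotinamide. On limited evidence, the ratio is around 0.4, which makes uncorrected values roughly 2.5 times too high.

Your peptide carries an acetyl group, for which Sirt4 releases nicotinamide and forms product at about 1:1. Applying the HMG factor would make your answer too low. Present 0.02 min⁻¹ as the observed turnover rate at your stated concentrations, since calling it kcat would require showing saturation.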